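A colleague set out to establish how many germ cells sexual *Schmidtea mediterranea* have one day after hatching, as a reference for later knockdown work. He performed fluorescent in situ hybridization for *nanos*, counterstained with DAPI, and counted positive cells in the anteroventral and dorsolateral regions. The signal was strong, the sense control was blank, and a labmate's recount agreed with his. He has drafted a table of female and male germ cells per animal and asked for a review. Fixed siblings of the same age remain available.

**Review**

The male column can stay, but the female column is probably about 2.5 times too high. At this age, some 60% of anteroventral *nanos*-positive cells lack *piwi-1*, which germ cells express, and are probably somatic. Their *nanos* transcripts are real, so neither a blank control nor a recount could reveal the problem. The essential change is to count cells expressing both genes.

1. Stain the siblings for *nanos* and *piwi-1* in different channels, with DAPI. Keep both probes, because *piwi-1* also labels neoblasts.
2. Acquire confocal stacks, treating the anteroventral and dorsolateral regions separately and leaving out the eyes.
3. Verify detection before rejecting any cell. Nearly all dorsolateral *nanos*-positive cells should show *piwi-1*, and neoblasts at the scoring depth should be clear. Otherwise, suspect weak staining.
4. Assess each channel on its own, and accept a cell only if both signals enclose the same nucleus in individual sections. A projection can place a neoblast over its neighbor.
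5. Tabulate double-positive cells per animal, listing cells with only *nanos* outside the germ cell total.
6. Use *klf4l* only if subpopulations are of interest. Requiring it loses nearly half the female germ cells. Accepting either *klf4l* or *nanos* preserves the overcount.

To salvage the existing table, multiply each region's count by its double-positive fraction, preferably measured in the siblings, with uncertainty estimated across animals. If restaining is impossible, multiply female counts by 0.4 and male counts by 1.0, and call the results estimates.

Those default factors rest on limited evidence, which is a good reason to measure his own. He should not carry 0.4 over to other ages, asexual worms or other species. The excluded cells may be neurons, but only their position suggests this. If the knockdown work extends to juveniles or adults, he must also score by anatomy, since ventral yolk progenitors express all three markers.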